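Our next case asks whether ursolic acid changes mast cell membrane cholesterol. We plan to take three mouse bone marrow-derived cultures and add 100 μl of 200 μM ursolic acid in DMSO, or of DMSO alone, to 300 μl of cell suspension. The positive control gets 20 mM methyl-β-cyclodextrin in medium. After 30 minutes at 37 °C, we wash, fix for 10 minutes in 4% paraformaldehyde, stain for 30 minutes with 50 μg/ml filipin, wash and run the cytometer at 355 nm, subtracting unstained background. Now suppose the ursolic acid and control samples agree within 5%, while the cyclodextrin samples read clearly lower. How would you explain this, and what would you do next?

The final concentrations come first. Adding 100 μl to 300 μl gives 50 μM ursolic acid, but also 25% DMSO, or about 3.5 M. That is roughly 50 to 250 times the usual 0.1 to 0.5%, and 70,000 solvent molecules for each molecule of drug.

A matched vehicle normally accounts for solvent effects, provided the cells remain functional. Here, adding neat DMSO causes local heating and an osmotic shock within seconds, followed by 30 minutes at 37 °C at a concentration that disorders and permeabilises membranes. Even the 10% used for freezing is kept cold and removed promptly. Extensive injury or death is likely in both arms, disabling cholesterol transport and metabolism early in the incubation. The solvent also changes how ursolic acid partitions into membranes.

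The supply of drug is unlikely to be limiting. There are 20 nmol of ursolic acid against roughly 1 to 3 nmol of cholesterol, assuming a few hundred thousand cells. However, damaged cells retain much of their cholesterol, and filipin stains it without requiring viability, including in exposed internal membranes. Two badly injured samples can therefore give substantial, nearly identical signals. The cyclodextrin samples, with up to 8 μmol of extractant and no DMSO, should read lower, but they neither share this injury nor have a matching untreated baseline.

The likeliest explanation is that 25% DMSO dominated both samples, so their agreement does not show whether ursolic acid changes cholesterol in living mast cells. The experiment should be repeated with 1 μl of 20 mM stock per 400 μl, giving 50 μM drug in 0.25% DMSO. It needs a medium-only control, matched DMSO in the vehicle and cyclodextrin arms, and a fixable viability dye spectrally separate from filipin. Including lower drug doses and checking for precipitate is sensible, since 50 μM may itself be toxic or poorly soluble. Agreement among viable cells would then support no appreciable change within 30 minutes.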